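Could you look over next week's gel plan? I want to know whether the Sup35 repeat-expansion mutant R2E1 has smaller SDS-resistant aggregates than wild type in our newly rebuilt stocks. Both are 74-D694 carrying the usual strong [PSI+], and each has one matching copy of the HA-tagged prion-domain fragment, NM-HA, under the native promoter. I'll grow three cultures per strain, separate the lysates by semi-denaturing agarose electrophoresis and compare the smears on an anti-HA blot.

Your plan is sound. NM-HA causes trouble with the deletion of Sup35 residues 98–111, whose slightly enlarged aggregates look normal once the matching fragment is expressed. That is why an unfamiliar mutant should first be sized without a tracer. You are working with R2E1, though, which is known to keep its smaller aggregates alongside the fragment in this very background and prion variant. Load the two strains side by side at matched Sup35 levels, probe for HA, and compare the smear positions across your three cultures as you intended.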